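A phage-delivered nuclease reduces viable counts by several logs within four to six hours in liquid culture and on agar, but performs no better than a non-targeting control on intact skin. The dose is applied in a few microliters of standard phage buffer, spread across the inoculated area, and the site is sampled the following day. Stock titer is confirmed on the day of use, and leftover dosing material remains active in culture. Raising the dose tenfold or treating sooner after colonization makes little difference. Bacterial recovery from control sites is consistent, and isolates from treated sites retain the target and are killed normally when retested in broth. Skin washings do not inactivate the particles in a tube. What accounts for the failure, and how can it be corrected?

Most likely the dose dries before it can work. A few microliters spread over skin evaporates within minutes, but after DNA injection the bacteria must still make the nuclease and its guide, and killing takes hours. Drying probably suppresses that expression, so neither a higher titer nor time for adsorption alone is likely to help. Broth, agar and skin washings all stay wet.

I would test three explanations in this order, using excised skin and non-targeting controls in each vehicle.

1. To counter drying, apply the dose in a preservative-free hydrogel, such as 1 to 2% hydroxyethylcellulose, once you confirm activity in it. Keep sites moist for at least your four to six hour killing time, adding film dressing if needed. Gel may also help by improving contact, so check the cause by giving the same particle number as your usual dose, as that dose in a humid chamber, and in 50 to 100 µL per square centimeter under occlusion. Sample at six hours and the next day. If moisture alone restores killing, a chamber or a saturated pad under film will also serve.

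2. If wet dosing fails, even hydrated bacteria on skin may express too little receptor or nuclease, which regrowth in broth would conceal. Wash cells off and treat them immediately in buffer, with and without nutrients. If only fed cells die, add dilute medium to the vehicle.

3. If those cells die even in buffer, they are probably sheltered in follicles or crevices. Try gentle massage, a phage-compatible nonionic surfactant and repeated dosing.

Wash free particles out of samples in the cold before plating, so that killing on the agar cannot masquerade as success.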